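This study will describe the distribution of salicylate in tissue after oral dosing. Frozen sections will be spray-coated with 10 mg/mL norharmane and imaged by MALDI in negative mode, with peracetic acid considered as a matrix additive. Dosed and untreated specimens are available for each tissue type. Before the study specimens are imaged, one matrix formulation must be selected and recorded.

We will compare 0, 2, 3.5, 5 and 7 mM additive, because the benefit near 5 mM becomes a loss by 10 mM and widely spaced levels could miss it. The precise optimum remains uncertain. Each formulation will be sprayed over triplicate dried spots of 1 mM salicylate on untreated tissue, and mean m/z 137.02 intensity will be divided by the additive-free mean. Because response follows crystal quality, we will examine the coated tissue by polarized light. Selection requires fine, uniform crystals and improvement exceeding replicate scatter, with ties going to the lower concentration.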